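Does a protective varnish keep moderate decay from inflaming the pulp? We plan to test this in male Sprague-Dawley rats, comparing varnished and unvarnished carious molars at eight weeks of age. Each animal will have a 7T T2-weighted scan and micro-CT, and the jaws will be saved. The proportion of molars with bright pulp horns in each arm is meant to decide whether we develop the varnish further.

Each arm's proportion adds together inflamed bright horns and uninflamed bright horns. In these young rats, healthy horns are almost always bright, and mildly inflamed ones look similar. Preventing inflammation therefore moves teeth between the two categories while barely changing the total, so an effective varnish could appear useless.

The endpoint must separate those categories. Identify middle-third dentin lesions by micro-CT, section those teeth alongside same-age sound molars, and count CD43- and CD68-positive cells. Treat horn-only brightness as nondiagnostic, and decide the varnish's future from the cell counts.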